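I'd have taken strong STAT6 phosphorylation, an early signal, to mean that a donor's B cells respond well to the cytokine IL-13. My reading says otherwise. Some donors make plenty of a truncated receptor that triggers this signal while suppressing later responses. The broader point is that a pathway can start properly and still not deliver.

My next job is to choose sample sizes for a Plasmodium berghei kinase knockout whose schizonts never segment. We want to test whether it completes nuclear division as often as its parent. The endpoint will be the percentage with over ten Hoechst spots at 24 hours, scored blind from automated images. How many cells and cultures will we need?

This endpoint also lies upstream of the claim, so it can miss later failures however many cells I score. Spots correspond to the phosphorylation, and divided nuclei to the eventual response. In unsegmented schizonts, foci may be segregated chromosome sets still sharing an envelope. More replicates could just make me surer that a severe defect is mild.

I'll budget for two separate counts, Giemsa nuclei and Hoechst foci, starting at 100 schizonts per stain and line in each of three independent experiments. Both get bins of 2–5, 6–10 and over ten, with mutant compared against parent within each stain. A much larger deficit by Giemsa would suggest failed final division. Because crowding could also lower that count, I'll reserve material for envelope imaging.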